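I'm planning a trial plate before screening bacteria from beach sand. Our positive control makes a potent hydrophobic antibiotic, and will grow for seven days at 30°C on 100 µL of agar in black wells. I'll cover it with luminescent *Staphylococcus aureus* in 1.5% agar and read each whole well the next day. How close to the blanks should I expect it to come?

For the light to vanish, the compound has to reach nearly every cell in a solid layer. Wherever entry is slow, a weak response may say more about the route than about the agent or its target. Gently isolated leaf hairs, for example, look short of pectin after brief staining, probably because their intact walls delay the dye.

Here the overlay is the likely obstacle, as hydrophobic antibiotics seem to diffuse poorly in agar. You may well get a dark centre surrounded by a bright ring of living reporter. Uninhibited wells run at 1,000 to 100,000 times background, so if just 1% of the light remains, you will read roughly 10 to 1,000 times your blanks. Your control would fail, and similar producers from the sand would be missed.

Deliver the reporter in broth to avoid that ring. Use 100 µL per well of a 5 × 10^7 CFU/mL suspension diluted 1:100 in nutrient broth, and read at both 24 and 48 hours. Don't rescue the overlay by loosening the cutoff, because competing nonproducers also reduce light. Keep it at the blank mean plus four standard deviations, and check that your control falls to that level while known nonproducers stay above it.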